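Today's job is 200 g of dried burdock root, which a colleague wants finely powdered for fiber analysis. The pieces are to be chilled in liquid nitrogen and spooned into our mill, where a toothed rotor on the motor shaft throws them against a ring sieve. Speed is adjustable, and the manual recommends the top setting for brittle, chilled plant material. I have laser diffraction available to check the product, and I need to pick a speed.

Is there any reason to hold back? Faster settings can give coarser powder in mills where a magnetic field shuttles a loose impactor, possibly because it reverses before the stroke is complete. With one of those, I would compare rates before choosing a duration. But this rotor is fixed to its shaft and turns continuously, so it has no stroke to cut short. I'll use the top speed as the manual advises, fit a fine sieve, feed slowly to keep everything cold, and make the usual size check.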